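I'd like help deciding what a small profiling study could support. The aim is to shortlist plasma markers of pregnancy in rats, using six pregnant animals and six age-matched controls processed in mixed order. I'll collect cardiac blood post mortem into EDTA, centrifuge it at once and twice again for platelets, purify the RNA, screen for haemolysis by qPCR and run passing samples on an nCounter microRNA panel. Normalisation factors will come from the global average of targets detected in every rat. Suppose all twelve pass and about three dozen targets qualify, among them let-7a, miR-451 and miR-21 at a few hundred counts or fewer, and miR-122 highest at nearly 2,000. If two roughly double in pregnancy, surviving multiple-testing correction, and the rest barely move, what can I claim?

You could claim that two microRNAs are roughly twice as abundant in pregnant rats' plasma, relative to the other commonly detected microRNAs, at the gestational stage you sampled. That is a sound basis for shortlisting them as candidate markers.

With global normalisation, I would ask whether miR-451 from ruptured red cells could be moving the average and so shifting every normalised count. It would have to dominate the signal or vary enormously, along with other red cell microRNAs, and it would have to do so mainly in one group to create a false difference. Here every sample passes the haemolysis screen, and miR-451 is a modest contributor, far below miR-122. Even doubling it would shift a geometric mean of 36 targets by only about 2%, or an arithmetic mean by roughly several percent. A faulty scaling factor would also move all the targets together, whereas yours show two rising against a steady background. The normalisation can stand.

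Mixed processing order protects the comparison from batch effects, prompt repeated spins limit platelet carryover, and the two differences survive correction for multiple testing. Report each fold change with its confidence interval and adjusted P value, and show the individual animals. Six per group can reveal large changes like these, although subtler ones may go undetected. The next step for the shortlist is to measure both candidates by RT-qPCR in an independent group of rats.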